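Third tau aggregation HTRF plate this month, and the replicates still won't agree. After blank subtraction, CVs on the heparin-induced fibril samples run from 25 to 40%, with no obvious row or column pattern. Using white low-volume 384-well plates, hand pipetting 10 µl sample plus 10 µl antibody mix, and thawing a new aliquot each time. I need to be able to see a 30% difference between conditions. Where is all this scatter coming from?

Most likely it comes from sampling the fibrils. Heparin-induced tau fibrils clump, settle and stick to plastic, so each 10 µl carries a different amount. Sonicate the thawed aliquot consistently, starting with about 30 one-second pulses at low power in a cup horn. Dilute in low-binding tubes using buffer with 0.1% BSA and 0.05% Tween 20, and remix just before dispensing.

Check the CVs before blank subtraction too. A ratio only 1.3 times blank with a 7% CV becomes about 30% after subtraction. If that describes your data, titrate the sample and work at least threefold above blank, below the hook.

Pipetting and bubbles come next. Reverse pipette, spin the plate briefly and seal it during incubation. Donor counts varying by more than about 10% point this way.

To separate these, run eight wells each of blank, kit positive control, untreated fibrils and sonicated fibrils. A tight control with noisy untreated fibrils implicates the sample, while scatter everywhere implicates dispensing or the reader. If sonication doesn't help, use 20 µl of each component in a standard 384-well plate.

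Aim for a CV near 10%, where about four independent replicates per condition should detect a 30% difference, compared with roughly 16 at a CV of 30%. Average triplicate wells for each, and keep comparisons on one plate.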